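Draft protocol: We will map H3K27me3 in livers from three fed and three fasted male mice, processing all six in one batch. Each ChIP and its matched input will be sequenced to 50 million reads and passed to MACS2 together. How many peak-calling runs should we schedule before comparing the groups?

Comments: Batch differences would be the usual concern, but all six samples are processed together.

The schedule depends on whether background should come from a separate library. A reference that runs low can make noise look significant, which is probably why matched input can add many weak transcription factor peaks. For those narrow sites, the neighbouring ChIP coverage offers an alternative baseline, so calling with and without input is informative.

H3K27me3, however, spreads over domains that often span tens of kilobases. The neighbouring coverage is itself real signal, and treating it as background would erase true domains. A well-sequenced input is the right reference here, so six runs will do.

1. Call each ChIP once in `--broad` mode, supplying its own input with `-c`.
2. Keep the settings identical across animals, and remove blacklisted regions.
3. Merge the domains, count reads per animal, and compare fed with fasted.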